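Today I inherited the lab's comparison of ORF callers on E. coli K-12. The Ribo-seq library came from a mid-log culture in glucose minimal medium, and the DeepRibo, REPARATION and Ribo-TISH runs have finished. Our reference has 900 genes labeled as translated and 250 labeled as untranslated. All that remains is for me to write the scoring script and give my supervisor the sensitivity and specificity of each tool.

What would my script do with a 20-codon call at the tail of a 400-codon gene? If I matched stops, it would award full credit for 5% of the protein. Ribo-TISH is prone to exactly those calls in bacteria, so length has to enter the score.

I'll use coding intervals and insist that gene and call each cover 70% of the other:

`bedtools intersect -u -s -f 0.7 -r -a positives.bed -b tool.bed | wc -l`

Sensitivity is that count over 900. Running it on the negatives gives a count n, and specificity is 1 − n/250. I'll ignore calls in unlabeled regions and use stop identity only as an extra frame check.

Nothing proves that 70% is best, so the script will also print results at 0.01 and 0.9. I expect little movement for DeepRibo and REPARATION, which generally predict whole ORFs, and a steep slide for Ribo-TISH, but our own data must show that. Wherever a score slides, I'll look at the loose-only matches in IGV to distinguish truncation from a neighbor's overlap.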